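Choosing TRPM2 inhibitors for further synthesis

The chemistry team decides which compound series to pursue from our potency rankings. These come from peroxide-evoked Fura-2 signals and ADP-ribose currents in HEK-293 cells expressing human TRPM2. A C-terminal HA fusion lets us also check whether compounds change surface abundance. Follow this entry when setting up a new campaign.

1. **Use one HA copy followed immediately by a stop, and verify by sequencing.** Triple HA nearly erases H2O2 responses and greatly shrinks ADP-ribose currents, leaving little signal for ranking inhibitors. Shortening it restores most activity.

2. **Never approve a construct by blot alone.** The impaired channel still reaches the surface.

3. **Compare against untagged and mock cells before dosing.** Full recovery is unproven, so measure responses to 10 mM H2O2 and peak current divided by capacitance at 0.2 and 0.6 mM ADP-ribose, with pipette calcium matched.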